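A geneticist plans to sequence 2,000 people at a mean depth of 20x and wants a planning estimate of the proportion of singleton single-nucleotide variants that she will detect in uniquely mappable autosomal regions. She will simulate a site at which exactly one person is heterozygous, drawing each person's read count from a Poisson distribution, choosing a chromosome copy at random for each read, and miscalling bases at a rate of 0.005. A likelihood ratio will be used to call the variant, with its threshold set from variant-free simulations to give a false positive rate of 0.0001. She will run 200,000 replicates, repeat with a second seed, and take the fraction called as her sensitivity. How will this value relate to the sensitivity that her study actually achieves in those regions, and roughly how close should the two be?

Detection depends mainly on whether the carrier yields enough alternative reads to stand out from errors among 2,000 people. With a site-level false positive rate of 0.0001 and a base error rate of 0.005, roughly four or five such reads are needed. At 20x, the carrier's alternative count is Poisson with mean 10, and it reaches those numbers about 97–99% of the time. Monte Carlo error is only a few hundredths of a percentage point, plus a little from estimating the threshold, although agreement between seeds says nothing about the model's realism.

Real coverage is more variable than Poisson because of GC content and differences between libraries. This lowers sensitivity, since poorly covered sites lose more than well covered sites gain. However, 20x lies on the flat upper part of the detection curve. Doubling the variance in depth would raise the miss rate only to roughly 3–6%. A shortfall of ten points would require something like an extra fifth of sites to be covered at only 8–10x, which is unlikely for ordinary whole-genome data in uniquely mappable autosomal sequence.

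Mixed base quality and slight reference bias also matter little here. Callers downweight poor bases, 0.005 is a reasonable or conservative average error rate, and the restriction to unique sequence removes most serious alignment problems.

The simulated value, probably about 98%, should therefore be a sound and slightly optimistic planning estimate. Actual sensitivity should be within a few percentage points, probably in the mid-90s or above, provided that 20x means usable depth after duplicate removal and the calling threshold is comparable.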